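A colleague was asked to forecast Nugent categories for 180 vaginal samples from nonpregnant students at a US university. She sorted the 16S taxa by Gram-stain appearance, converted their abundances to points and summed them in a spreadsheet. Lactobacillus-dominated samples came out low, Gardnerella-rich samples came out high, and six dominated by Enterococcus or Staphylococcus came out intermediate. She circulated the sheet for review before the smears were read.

Change those six forecasts to 0–3, the category such communities most often receive on real slides. The Lactobacillus and Gardnerella forecasts can stand. The spreadsheet treats a tiny Lactobacillus read fraction as an absence of rods, worth four points. Yet one to four rods per field would score 2 without other scored morphotypes, which is a possible, untested reason for the gap.

Replace the point sum with a lookup by subtype. After matching taxon names, compare sample proportions p with each VALENCIA centroid q using θ = Σpq / (Σp² + Σq² − Σpq). Choose the largest value and inspect doubtful matches. Enter low for IV-C2 (Enterococcus) and IV-C4 (Staphylococcus), without extending that to all of IV-C, which gives mixed results.

Support for these uncommon subtypes is modest, and individual slides may score higher. Once blinded scores arrive, tabulate them by subtype, note how many women contributed, and revisit disagreements with separate rod and coccus counts. The report should also say that a low score does not demonstrate Lactobacillus dominance or vaginal health.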